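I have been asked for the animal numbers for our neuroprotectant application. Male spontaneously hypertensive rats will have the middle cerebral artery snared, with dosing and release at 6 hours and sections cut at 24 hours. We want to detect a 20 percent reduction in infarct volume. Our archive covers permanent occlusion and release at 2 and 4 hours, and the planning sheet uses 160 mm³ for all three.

A quick calculation from 160 mm³ would probably understate the control infarct, and with it the difference I need to detect. That shared value tells me only that reflow has stopped saving tissue. Later reflow can add injury, so permanent occlusion is no ceiling. At 6 hours in this model, I should expect about 1.5 times the permanent volume, or 240 mm³.

A fifth of that is 48 mm³. For 80 percent power at a two-sided 5 percent level, each group needs about 16 × (SD / difference)² + 1 rats. A provisional SD of 45 mm³ gives 16 after rounding up, before exclusions.

The comparator matters even more. A successful drug would leave about 192 mm³, which would look harmful beside our archive. I will judge it against vehicle rats released at 6 hours, and include a concurrent permanent group.

The multiplier rests on thin evidence, and findings differ between laboratories. I will request a pilot of those two control groups, then revise the mean and SD before we order the rest.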